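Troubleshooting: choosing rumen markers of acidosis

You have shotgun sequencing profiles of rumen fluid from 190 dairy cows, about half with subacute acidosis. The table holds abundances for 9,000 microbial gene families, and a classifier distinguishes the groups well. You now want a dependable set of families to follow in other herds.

These gene families vastly outnumber the cows, and many rise and fall together. Substitutes can therefore swap ranks without affecting accuracy. If markers must pass in every split, one slip eliminates a family, and the importance metric can decide whether any remain. SHAP tends to leave fewer than averaged Gini importance.

**Remedy:** Create ten train/test splits. Fit 20 random forests per training set, varying the seed and validation holdout, and average their `feature_importances_`. Plot the averages in descending order and retain families above the knee, the point farthest below the line connecting the endpoints. Refit on those for up to five rounds, recording median AUC and the families common to all ten splits.

**If the best-scoring round leaves almost nothing:** Look at earlier rounds. When acidosis is easy to recognize, a few families maintain AUC while useful ones are pruned.

**Before relying on the list:** Experience differs between laboratories, so compare Gini and SHAP selection frequencies on the same splits. Repeatable selection does not prove biological relevance, and the markers need confirmation in separate herds.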